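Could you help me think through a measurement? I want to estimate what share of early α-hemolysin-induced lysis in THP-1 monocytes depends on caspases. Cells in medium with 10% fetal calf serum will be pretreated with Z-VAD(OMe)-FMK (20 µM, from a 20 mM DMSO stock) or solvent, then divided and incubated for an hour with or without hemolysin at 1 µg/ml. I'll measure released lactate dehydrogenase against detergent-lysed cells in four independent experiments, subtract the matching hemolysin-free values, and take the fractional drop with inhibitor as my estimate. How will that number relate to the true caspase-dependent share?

Consider what a monocyte goes through here. During pretreatment, the methyl ester enters and is hydrolysed to the active inhibitor. Most caspases are still dormant, so protection depends on inhibitor being present when they activate. Dividing the suspension without washing preserves that supply. Within minutes of meeting hemolysin, the cell acquires pores and loses potassium, which can activate NLRP3, caspase-1 and gasdermin D. Lactate dehydrogenase is too large for the toxin pores, so its release reports actual rupture.

My first concern is that a protected cell might die another way. Blocking caspase-8 can permit necroptosis, and a perforated cell can eventually burst without caspases. Subtracting hemolysin-free values would not correct for this, because the diversion would need toxin too. However, necroptosis generally requires a suitable receptor signal and several hours, and your cells have no deliberate priming and only one hour of exposure. To halve your estimate, half the rescued cells would have to burst by a substitute route within that hour, which seems unlikely. Cells that would have burst on time regardless are correctly counted as caspase-independent.

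The cell could also escape inhibition, since a little active caspase-1 can cleave enough gasdermin D to cause lysis. Preloading with 20 µM of an irreversible inhibitor should hold back most of this over so short an exposure, although any breakthrough would lower your estimate. Meanwhile, the 0.1% DMSO is matched, and enzyme contributed by serum cancels in your subtraction.

Your fractional drop should therefore be a reasonable approximation of the caspase-dependent share at one hour, with any error more likely on the low side. Keep the inhibitor present throughout, and report the result as the Z-VAD-sensitive share of early lysis, since cells spared at one hour may still die later.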